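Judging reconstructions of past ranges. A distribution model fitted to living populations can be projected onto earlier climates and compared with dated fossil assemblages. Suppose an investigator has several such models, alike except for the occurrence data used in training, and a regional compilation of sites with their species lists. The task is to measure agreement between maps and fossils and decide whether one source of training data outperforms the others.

Because non-detection does not prove absence, discarding species-poor assemblages looks like a route to better discrimination. In hartebeest hindcasts evaluated with Holocene African fossils, it instead lowers specificity, the true skill statistic (TSS) and AUC. Sensitivity, precision, F2 and Sørensen tend to increase, and differences among training datasets persist. For other species and regions, allow for a decline without assuming that it must occur.

Begin by fitting the models and choosing thresholds that maximise sensitivity plus specificity on modern data. Project to past time slices, placing each fossil record in every slice its dates overlap. Score the full compilation for sensitivity, specificity, TSS (their sum minus one), AUC and precision.

With predictions held constant, remove the poorest sites progressively and repeat the scoring. A final minimum of five to ten species is a starting value, to be weighed against the sites lost. Record prevalence throughout, since its increase alone can lift precision, F2 and Sørensen.

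Tabulate the unfiltered scores with those from every cutoff, and accept a training dataset's advantage as robust when it persists within each.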